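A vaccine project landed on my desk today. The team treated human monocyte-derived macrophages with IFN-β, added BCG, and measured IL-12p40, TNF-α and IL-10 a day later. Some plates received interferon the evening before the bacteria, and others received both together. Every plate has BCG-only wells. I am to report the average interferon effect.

Each reading reflects what a macrophage experienced before sensing bacteria, as well as afterward. In mouse macrophages with M. tuberculosis, IFN-β at infection lowers p40 and TNF-α, whereas an 8–12 h head start raises them, although IL-10 increases under both schedules. Averaging could therefore cancel opposite effects. I will divide treated by BCG-only values within each donor and report each schedule separately. The mouse evidence is limited and may not transfer, so I will also ask for both schedules side by side, with one infection time and harvest.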